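Dear Anjali,

Red fluorescent protein in zebrafish muscle precursors is meant to reveal which fibres they repair. After the precursors are selectively killed, however, wounded fibres can flush red for a while, probably by taking in released protein. Counting those fibres credits the precursors with work they never did.

In fungi, GFP is used to follow a transcription factor's abundance. The tag resists breakdown and keeps nuclei glowing while the factor is destroyed, overstating what remains. Both labels go on shining after parting from what they were supposed to report.

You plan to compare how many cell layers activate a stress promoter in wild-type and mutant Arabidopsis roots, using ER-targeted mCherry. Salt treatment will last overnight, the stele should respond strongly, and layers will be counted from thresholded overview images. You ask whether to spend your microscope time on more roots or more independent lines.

Both choices assume that red means expressing. Your stele could supply label as the precursors probably do, so a mutant with merely a brighter stele might seem to activate extra layers. Replication would only make that error more precise. The fungal remedy, a blot, would not tell you which cells made the protein.

ER-targeted constructs can also yield free mCherry that passes through plasmodesmata, giving a gradient that imitates weak promoter activity in every line. So first book a session for high-magnification sections through nuclei in both genotypes, exposed for the dim layers. Count layers with an ER network around dark nuclei, and list those with only nuclear and cytoplasmic signal as probable recipients. Then choose your replicate numbers from the variation in ER-positive layers.

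Warm regards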